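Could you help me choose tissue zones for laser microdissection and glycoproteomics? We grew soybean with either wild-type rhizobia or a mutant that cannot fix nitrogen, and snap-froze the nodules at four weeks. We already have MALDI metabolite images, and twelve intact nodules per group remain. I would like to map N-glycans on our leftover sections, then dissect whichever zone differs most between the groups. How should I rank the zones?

Build your ranking on the intact nodules, after formalin fixation and paraffin embedding. Your leftover frozen sections may yield few or no N-glycans, leaving nothing to rank. Without crosslinking, glycoproteins probably wash away, or their glycans stay inaccessible after dehydration. Freezing at harvest is fine if fixation follows.

1. Fix for 24 hours in 10% formalin and rinse for 30 minutes in cold running water.
2. Dehydrate for an hour each in 70% and 80% ethanol. Follow with two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. Embed.
3. Mount 7 µm sections of both groups on one indium tin oxide slide.
4. Heat for an hour at 60°C, dewax in xylene twice for three minutes, and rehydrate through graded ethanol to water.
5. Steam for 30 minutes in citraconic buffer near pH 3, then dry directly in a desiccator. Skip the usual water exchange, because your enzyme, PNGase H+, works best near pH 2.6.
6. Spray the enzyme at about 100 U/mL (25 µL/min, 15 passes). Incubate in a humid chamber for two hours at 37°C.
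7. Spray CHCA at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid. Image in positive mode with 50 µm pixels.

The evidence against frozen sections is thin and results differ between labs, so pilot one section first. Annotate sodium adducts within 3 ppm at high resolution, excluding sialylated matches, plain hexose oligomers and off-tissue signals. Look for roughly a couple of dozen compositions, including xylosylated and core-fucosylated ones, with no signal in cracks. If you find almost none, check fixation, retrieval and acidity.

Once the pilot passes, outline the zones and compare their relative glycan intensities, treating plants as replicates. Dissect the zone whose group difference is largest relative to the variation between plants.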